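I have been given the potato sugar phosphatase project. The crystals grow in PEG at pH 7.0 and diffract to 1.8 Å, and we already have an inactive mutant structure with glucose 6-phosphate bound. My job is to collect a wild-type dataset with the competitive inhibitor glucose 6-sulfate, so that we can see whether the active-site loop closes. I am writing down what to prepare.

A quick soak in mother liquor could leave me reporting that the inhibitor does not close the loop, when it never bound at all. A charged mimic can weaken roughly a hundredfold over two or three pH units. Our mutant structure is no guarantee, since a phosphate can accept a proton where a sulfate ester stays ionized. The sulfate may need neighboring carboxylates to be protonated instead.

My first task is therefore an assay. I will measure IC50 at one substrate concentration, from pH 7.0 to well past the activity optimum, and get Km at each point. Then Ki = IC50/(1 + [S]/Km), where [S] is the substrate concentration. For an inhibitor concentration [L], occupancy should be at best [L]/([L] + Ki), since packing and competing ions can lower it.

If binding is already tight at 7.0, I can stay there. Otherwise I will grow crystals as usual and move them to the most inhibitory pH they survive. That calls for fresh solution with precipitant and concentrated buffer, perhaps 0.6 M, so that neither the ligand nor carried-over liquor shifts the pH. I will add nearly as much inhibitor as dissolves and start with soaks of 10–25 minutes.

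The cryoprotectant gets identical pH, buffer and inhibitor, or the ligand could leave just before cooling. If diffraction deteriorates, I will soak more briefly or approach the pH in stages.

Before interpreting the loop, I need omit density for the entire sugar, with the sulfate-bearing arm fixing its orientation. An isolated tetrahedral peak could be free phosphate or sulfate. An empty pocket sends me back to pH before longer soaks or cocrystallization.

The evidence for this approach is narrow, and leaving out growth salts may account for some of the benefit, so my own curves will decide the conditions.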